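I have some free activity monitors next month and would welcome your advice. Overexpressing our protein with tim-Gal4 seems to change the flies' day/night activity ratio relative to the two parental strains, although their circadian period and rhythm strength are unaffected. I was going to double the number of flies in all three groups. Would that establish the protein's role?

Day/night activity can shift when tim-Gal4 drives even a protein unrelated to behavior, and free-running rhythms can stay normal throughout. Parental strains make no driven protein, so they cannot expose this at any sample size.

Spend the spare monitors on background-matched lacZ and luciferase crosses to that driver, with their UAS-only controls. Run all seven genotypes together, and compare each fly's (day − night)/(day + night) activity across groups. Your protein earns a specific role only by differing consistently from both unrelated proteins and its parents. Until then, describe specificity as unresolved.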